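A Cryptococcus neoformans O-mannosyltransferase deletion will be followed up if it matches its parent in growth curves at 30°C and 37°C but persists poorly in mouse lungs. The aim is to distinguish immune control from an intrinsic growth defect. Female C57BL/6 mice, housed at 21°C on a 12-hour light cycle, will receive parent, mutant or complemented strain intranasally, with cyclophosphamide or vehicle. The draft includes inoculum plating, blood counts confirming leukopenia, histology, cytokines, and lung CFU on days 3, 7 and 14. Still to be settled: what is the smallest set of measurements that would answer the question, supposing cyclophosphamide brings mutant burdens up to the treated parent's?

Rescue by cyclophosphamide indicates immune control only if leukocyte loss is the relevant change in the host. Unequal dosing and secondary mutations are already addressed by inoculum plating and complementation. Burdens could converge because the treated parent reaches a ceiling, but counts on days 3 and 7 would expose a slower mutant that merely catches up by day 14. Direct drug action on the fungus is unlikely to matter, and suppression of the parent would be visible against its vehicle group.

Host temperature is harder to dismiss. Loss of O-mannosylation weakens the cell wall, and such mutants can grow normally at 37°C yet fail only a degree or two higher. Mouse core temperature can reach about 38°C during the dark phase, and inflammation may alter it further. Conversely, mice housed at 21°C depend on substantial heat production, and animals made ill by a cytotoxic drug and progressive infection may run cool. Treatment could therefore relieve an intrinsic thermal defect, producing the same rescue expected from removing immune pressure. Complementation, leukopenia and reduced inflammation would all look identical under either explanation.

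Histology and cytokines cannot resolve that ambiguity, since they describe the response without establishing why the mutant recovers. Both can be deferred. The existing growth curves cannot resolve it either, because they stop below temperatures the fungus may encounter.

The minimum set is therefore inoculum counts, confirmation of leukopenia and lung CFU at the three time points, with two additions. Core temperature will be recorded across light and dark phases in a subset of treated and vehicle mice carrying the mutant, and growth of all three strains will be compared across the recorded range, including its peak. If the mutant keeps pace there, rescue supports immune control with good confidence. If it falters at temperatures reached only by vehicle mice, the result remains confounded. That outcome is a plausible risk rather than the expected finding.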